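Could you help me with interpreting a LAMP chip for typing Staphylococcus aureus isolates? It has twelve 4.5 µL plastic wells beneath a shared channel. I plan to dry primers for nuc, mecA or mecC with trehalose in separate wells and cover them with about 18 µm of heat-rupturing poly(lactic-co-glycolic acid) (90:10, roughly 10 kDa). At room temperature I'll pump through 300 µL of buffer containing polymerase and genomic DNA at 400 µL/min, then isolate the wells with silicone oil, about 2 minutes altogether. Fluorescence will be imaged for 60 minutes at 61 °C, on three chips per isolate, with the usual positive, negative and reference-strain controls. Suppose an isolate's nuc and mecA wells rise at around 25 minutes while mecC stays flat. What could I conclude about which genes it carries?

The first thing I'd check is whether primers could escape during filling, since trehalose dissolves readily and would draw water through any pinhole. But 18 µm of lactide-rich polymer is glassy and water-insoluble at room temperature, and primers are large, charged molecules that will hardly cross it in two minutes. A false positive would need a working amount of a whole primer set to escape, survive dilution in the flowing buffer and enter another coated well. Even then, it would amplify only if its own target were present. That would take gross coating defects, and primer spread should show up in your negative wells or reference-strain patterns. By the time heat opens the film, the oil has isolated the wells.

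The coating also becomes part of the reaction, and its acid end groups and hydrolysis products could lower the pH. Assuming a few square millimetres of film, each well holds roughly 0.1 mg of polymer, giving about 2 mM end groups if all were accessible. Typical LAMP buffer has 20 mM Tris, most of those groups remain buried, and little of this polymer hydrolyses in an hour at 61 °C. The trehalose and silicone oil are both well tolerated by the polymerase. Any inhibition strong enough to silence a target would also affect your positive controls.

Finally, a single well might stay flat because its film failed to open. That is unlikely to strike only the mecC wells on all three chips, particularly if a mecC-positive reference strain amplifies on the same batch.

With the controls behaving, you can conclude that the isolate carries nuc and mecA, with no mecC detected, making it genotypically a mecA-positive MRSA. A rise at around 25 minutes is reasonable for film opening followed by LAMP. The result establishes gene carriage, while the level of resistance expressed would come from susceptibility testing.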